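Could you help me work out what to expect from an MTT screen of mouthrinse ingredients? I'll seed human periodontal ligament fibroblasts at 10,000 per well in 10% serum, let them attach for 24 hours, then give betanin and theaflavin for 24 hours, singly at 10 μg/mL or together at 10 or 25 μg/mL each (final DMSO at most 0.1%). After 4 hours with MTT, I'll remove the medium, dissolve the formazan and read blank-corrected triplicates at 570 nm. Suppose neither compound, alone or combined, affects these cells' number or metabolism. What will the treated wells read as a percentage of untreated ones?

With the cells unchanged, any shift would have to come from the compounds adding colour or making formazan themselves. Both are pigments, and betanin's absorption, which peaks near 535 nm, extends to 570 nm. However, it is water-soluble and leaves with the medium before you dissolve the crystals. Theaflavin may cling to cells and protein, but it absorbs weakly at 570 nm. At these doses, leftover pigment should be negligible beside a cellular signal of several tenths of an absorbance unit.

Direct reduction of MTT deserves more thought, because both compounds are antioxidants and you don't mention a wash before adding it. Any formazan made that way would stay behind when you remove the medium. Your top dose is roughly 45 μM of each, which could add noticeable signal if the compounds were fresh and reacted efficiently. By then, though, they will have spent 24 hours in warm, oxygenated medium near pH 7.4, where theaflavin readily oxidises and betanin degrades. Serum protein will also bind much of the remaining theaflavin. The reducing capacity left should be small compared with that of fibroblasts continually regenerating reductant for four hours.

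I would expect all the treated wells to read about 100% of untreated, within ordinary scatter of roughly 10%. Any bias should be small and upward, most likely in the combination at 25 μg/mL each. If that group does read consistently high, compare it with cell-free wells containing the same mixture and carried through both incubations before interpreting the rise as growth.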